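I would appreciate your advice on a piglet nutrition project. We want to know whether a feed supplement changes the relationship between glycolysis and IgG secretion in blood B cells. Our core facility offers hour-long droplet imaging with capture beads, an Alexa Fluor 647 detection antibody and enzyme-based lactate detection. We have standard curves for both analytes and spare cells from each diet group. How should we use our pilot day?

Spend it establishing whether the probe survives when your cells and the lactate reagents share a droplet. In mouse B cells, that pairing can extinguish the dye in a sizable subset that varies with immune state. Whether pig cells do this is unknown, but unequal fading could masquerade as a diet effect.

Prepare paired emulsions for each diet, one complete and one omitting the lactate kit. Include your most stimulated cells, and collect frames every ten minutes for the hour. Adjacent empty droplets will show ordinary photobleaching.

Before looking at secretion, plot A647 intensity over each whole droplet, because dividing bead signal by droplet signal can disguise a decline. Look for traces separating into flat and falling groups. Score each as 100 × (opening value − lowest later value)/opening value, and mark scores exceeding the median plus three standard deviations of cell-containing, kit-free droplets.

Give the marked proportion for each diet, and enter those IgG values as unmeasurable. Then compare secretor frequency and rates in the remaining cells against their kit-free partners to estimate selection bias. If many are marked, compare diets using kit-free IgG, and state that your IgG–lactate relationship describes only cells with stable signal.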